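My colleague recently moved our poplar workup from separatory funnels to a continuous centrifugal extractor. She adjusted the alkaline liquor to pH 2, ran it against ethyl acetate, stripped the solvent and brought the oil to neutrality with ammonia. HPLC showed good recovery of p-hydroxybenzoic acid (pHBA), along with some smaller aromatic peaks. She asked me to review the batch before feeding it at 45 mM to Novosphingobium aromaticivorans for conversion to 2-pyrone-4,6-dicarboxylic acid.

Good recoveries like this arise because pH 2 leaves most carboxylic acids uncharged, so many enter the solvent together, whatever the equipment. Each then consumes ammonia, which a pHBA assay does not reveal. The feed can reach about four ammonium ions per pHBA, and the resulting inhibition outweighs any extra aromatic substrate. More than half the yield may be lost.

She should measure R, the moles of ammonium per mole of pHBA. Final ammonium is approximately (R + 0.6) × pHBA fed, where 0.6 is a provisional allowance for pH control that she should verify. At R = 4, her dose means about 200 mM, twice the rough ceiling.

If R is well above 1, I recommend extracting at pH 5.5, where stronger acids presumably remain in the liquor. She should back-extract the ethyl acetate with plain water until little pHBA emerges, concentrate that water to about 75 mM, neutralize with ammonium hydroxide and remeasure R. Stepwise feeding should keep pHBA under 20 mM.

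Evidence is limited, and organic inhibitors may contribute, so she should confirm recovery and conversion on her equipment.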